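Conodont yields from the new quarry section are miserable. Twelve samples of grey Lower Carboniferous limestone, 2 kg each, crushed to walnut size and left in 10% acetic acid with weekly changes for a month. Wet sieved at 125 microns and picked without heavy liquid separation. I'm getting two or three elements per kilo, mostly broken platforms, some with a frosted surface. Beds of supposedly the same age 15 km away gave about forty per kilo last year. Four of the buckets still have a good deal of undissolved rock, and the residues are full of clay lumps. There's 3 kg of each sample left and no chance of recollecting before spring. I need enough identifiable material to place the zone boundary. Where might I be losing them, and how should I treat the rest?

My main suspect is unbuffered acid, which etches phosphate at each fresh change and would explain the frosting. In order, I'd tackle these losses:

- Prevent etching with about 7% concentrated acetic acid, 30% filtered spent liquor and 63% water, keeping the pH above about 3.6. Allow roughly 20 litres per kilo overall, and remove the residue weekly.
- Clay lumps hide elements. Soak them in sodium carbonate solution after rinsing, then sieve gently, repeating as needed.
- Undissolved rock still holds its share. Crush to 1 to 2 cm and suspend it on mesh so clay falls away. If it fizzes only when powdered, suspect dolomite and use properly buffered formic acid.
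- Small elements pass through 125 microns, so add a 63 micron sieve. Concentrate clean residues in sodium polytungstate at about 2.80 g/ml.

Before touching the reserve, disperse and repick two old residues, and recalculate yields per kilo actually dissolved. Then run 500 g buffered, alongside last year's productive rock if any remains. If elements are still scarce, broken and frosted, the facies or transport is probably responsible.

In that case, process everything from the beds bracketing the likely boundary, keeping samples separate, and collect 10 kg or more per bed in spring. Keep the broken platforms, as many remain identifiable.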